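Live counts are at their peak, and already the RNA can be too erratic to quantify. That is what I read about sensitive Haemophilus bacteria moved from a heme-poor starter culture into depleted broth. Their reserves probably run short before cell counts show it. My note to myself is that cells can look fine while their previous medium decides the measurement.

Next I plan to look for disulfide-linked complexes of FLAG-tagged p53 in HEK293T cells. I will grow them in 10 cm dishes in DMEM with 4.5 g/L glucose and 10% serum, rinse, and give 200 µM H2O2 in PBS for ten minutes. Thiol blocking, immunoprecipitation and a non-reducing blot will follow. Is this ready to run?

I have specified ten minutes with care and taken the preceding days for granted. Yet feeding sets up a state that a rinse need not undo. My DMEM corresponds to the starter culture, and my PBS to the test broth.

The match stops there, because the bacteria need more of their nutrient and my cells need less. After high-glucose growth, peroxide gives almost no p53 complexes in this line, even in PBS. Glucose probably supplies NADPH for removing disulfides as they form. I would wrongly record p53 as unresponsive.

So the plan needs changing. I will grow and treat the cells in DMEM with 1 g/L glucose, 10% serum and 2 mM glutamine. Since nobody has established the adaptation time, I will try overnight and three days. High-glucose dishes will run alongside, with untreated controls in both media. I will also include 200 µM diamide for 15 minutes, whose signal peroxide should roughly match in low glucose.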